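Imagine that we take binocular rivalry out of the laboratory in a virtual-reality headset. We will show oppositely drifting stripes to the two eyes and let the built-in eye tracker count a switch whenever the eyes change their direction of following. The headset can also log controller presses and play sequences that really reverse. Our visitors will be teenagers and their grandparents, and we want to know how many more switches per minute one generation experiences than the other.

Plot the headset's rates against reported switches and known reversals, in each generation, before you subtract any means.

You might prefer to quote a correlation. But counts can rise together without being equal. At least one detector of this eye movement, optokinetic nystagmus, correlates strongly with reference counts while crediting slow switchers with extra switches and shortchanging fast ones. We know that for young adults watching dots. For our headset, stripes and age groups, we have to find out.

So record the eyes while people report rivalry, and again during replay, covering slow and fast rates in both generations. Count a reference switch only when one exclusive percept gives way to the other, and put it in the middle of any mixed stretch.

Now make a graph for each reference, with the headset's rate on the vertical axis, and draw y = x. Compression appears as points above that diagonal on the left and below it on the right. Fit each generation separately.

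Next, match individual events in a window based on the lags you measure, remembering that some will match by luck. If you suspect smoothing, first check whether misses gather where switches come close together. Then compare hits, false detections, blinks and dropouts. Should the headset lose older eyes more often, that alone could create a generation gap.

Whatever you find, show the raw rates, because you can't count on a fitted correction. If points sit on the diagonal, you have no sign of this bias. If they flatten only against the controller, reporting noise may be responsible. If both generations share the same flattened slope and offset against each reference, say the true gap is probably larger. And if errors differ or go unmeasured, your gap could err in either direction, so withhold the claim until another measure confirms it.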